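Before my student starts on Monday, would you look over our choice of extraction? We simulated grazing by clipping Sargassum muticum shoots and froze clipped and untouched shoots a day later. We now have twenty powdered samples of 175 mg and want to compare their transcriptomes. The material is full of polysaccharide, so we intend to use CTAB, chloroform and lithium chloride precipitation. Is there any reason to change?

Go ahead as planned. The time to change is when someone picks CTAB for an agar-producing red simply because it contains polysaccharide. Those algae usually give around four or more times as much RNA when lysed rapidly in guanidine and purified on silica. Your Sargassum belongs to the browns, whose phenolics and alginate probably account for their poor recovery on columns. Have your student keep the CTAB lysis, leave phenol out of the chloroform step, precipitate with lithium chloride and finish with DNase. Check quantity and integrity on three replicate preparations as usual.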